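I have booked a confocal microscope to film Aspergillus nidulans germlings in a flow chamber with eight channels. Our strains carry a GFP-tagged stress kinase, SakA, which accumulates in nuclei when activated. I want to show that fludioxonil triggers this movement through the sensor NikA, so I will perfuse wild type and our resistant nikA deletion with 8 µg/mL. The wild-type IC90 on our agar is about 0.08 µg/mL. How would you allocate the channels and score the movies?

The usual design spends every channel on one strong dose, which can hide the very dependence you want to see. Your concentration is a hundred times that needed for 90% growth inhibition. At such levels, fludioxonil may reach SakA without NikA, and nuclei could brighten even in resistant cells. Filming more cells would not resolve that.

Give each strain four channels: vehicle, 0.08, 0.8 and 8 µg/mL, all with equal solvent. Score the ratio of nuclear to cytoplasmic fluorescence over time. Compare it with the same strain's vehicle channel and with resting wild type, as the mutant may start higher. Finish with an osmotic shock to confirm that unresponsive cells can still move the kinase, and repeat on separate days.

Decide whether NikA is required at the lowest concentrations giving clear wild-type accumulation. A mutant response confined to the top dose suggests a bypass. Agar values transfer only roughly to germlings under flow, so shift the series if necessary. Confirm the result with phosphorylation and target transcripts, and state the concentrations over which dependence holds.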